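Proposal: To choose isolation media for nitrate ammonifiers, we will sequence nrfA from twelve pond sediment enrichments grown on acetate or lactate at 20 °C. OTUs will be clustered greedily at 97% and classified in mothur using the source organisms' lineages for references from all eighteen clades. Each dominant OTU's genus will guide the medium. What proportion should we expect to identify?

Review: This plan asks a gene to report its owner's name, although the two have different family trees. When near-identical entries are filed under distant headings, an assignment based on agreement among matches tends to stall at the broadest heading.

One nrfA clade can span several phyla, and one taxon can appear in several clades. Bootstrap votes probably scatter accordingly. I can't give a percentage, but expect that many OTUs may stop at Bacteria. You could then discard promising enrichments as unidentifiable.

Plain lineages lose information that a clade prefix at every rank can keep. Assign each reference copy to its published nrfA clade, and rewrite its lineage as `CladeX_Bacteria;CladeX_Phylum;` onward to genus. Votes can then accumulate for a clade even if its host stays uncertain. Replace greedy clustering, which can make names coarser still, with OptiClust at 97%. Begin at a bootstrap cutoff of 50, tune it on held-out references, and confirm each isolation target on the protein tree. Where only the clade is supported, try media suited to several of its cultured members.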